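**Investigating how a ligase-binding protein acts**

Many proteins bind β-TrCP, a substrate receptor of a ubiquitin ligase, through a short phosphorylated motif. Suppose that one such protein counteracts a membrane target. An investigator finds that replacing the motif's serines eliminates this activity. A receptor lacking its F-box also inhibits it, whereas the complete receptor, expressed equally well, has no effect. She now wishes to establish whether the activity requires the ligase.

These observations show that the activity requires an intact motif and is blocked by a fragment that binds it. They go no further, because substitution destroys the very site that the fragment masks. Any other partner using that site could be lost in both cases. Nor does the complete receptor resolve matters, since equal expression does not ensure equal occupancy.

The endogenous ligase must therefore be tested separately. Of the following steps, the last carries the most weight.

1. Deplete β-TrCP1 and β-TrCP2 singly and jointly with independent siRNAs. Quantify the loss, preferably as protein.
2. Confirm that a known ligase-dependent process fails in those cells, ideally one using the same motif.
3. For each condition, calculate R = readout with the protein / readout without it. Depletion alone can double a target's surface level.
4. Compare R with one and with the control-siRNA value. A value near one means that activity is abolished, a value near the control means that it is intact, and an intermediate value means that it is reduced.
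5. Measure function, surface abundance and total abundance separately, since degradation can stop while some surface removal continues.
6. If activity disappears, confirm by rescue with siRNA-resistant receptor. Otherwise, report that it persists after knockdown, noting any reduction. Residual ligase may suffice even when the process in step 2 fails.
7. Knock out both paralogs, add the receptor back, and compare the wild-type protein with its motif mutant in each background.

When knockout lowers wild-type activity to the mutant's level and add-back restores it, the motif-dependent activity needs the ligase in those cells. When wild type still outperforms the mutant, a ligase-independent role for the motif is supported.

This guidance rests on one protein, HIV-1 Vpu, in a few cell lines, and laboratories have reached differing conclusions. Perform the comparison in your own system before assigning a mechanism.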